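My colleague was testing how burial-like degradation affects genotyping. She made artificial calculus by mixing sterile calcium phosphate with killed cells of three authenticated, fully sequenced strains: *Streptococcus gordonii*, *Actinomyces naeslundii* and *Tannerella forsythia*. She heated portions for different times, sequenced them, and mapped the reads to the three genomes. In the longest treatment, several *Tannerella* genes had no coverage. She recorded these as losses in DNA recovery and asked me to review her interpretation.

Her interpretation holds, and mapping was the right tool.

Uncovered *Tannerella* genes deserve suspicion when the community's membership is unknown. Archaeological calculus often holds *Candidatus* Tannerella abscondita, whose reads align to *T. forsythia* although it lacks genes such as prtH and forsylisin. With that material, I would request de novo assembly and species assignment by average nucleotide identity before accepting any explanation of the gaps.

Here, she put three known strains into sterile mineral. The only *Tannerella* present is the one whose genome she used as a reference, so every uncovered gene was there at the start. Assembling genomes to discover their species would add nothing.

She can finish the analysis as planned. She should remove duplicates, subsample the libraries to comparable depth, and calculate each gene's breadth of coverage as covered bases divided by gene length. Plotting breadth against heating time and GC content will show whether AT-rich genes disappear first, as they may in degraded DNA. With the usual check of extraction blanks, the work is ready to write up.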